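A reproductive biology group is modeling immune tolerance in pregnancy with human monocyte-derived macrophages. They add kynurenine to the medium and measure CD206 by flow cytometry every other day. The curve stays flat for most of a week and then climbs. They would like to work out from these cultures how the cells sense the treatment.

Such curves can arise when cells gradually convert a supplement into an active product. The response then combines two possible contributions, kynurenine's own and its product's, and dosing kynurenine raises both.

Separating them requires removing the product and restoring it independently. Therefore, test vehicle, kynurenine and equimolar quinolinate with and without the kynurenine 3-monooxygenase inhibitor UPF648, verifying quinolinate depletion by mass spectrometry. If conversion is required, only quinolinate remains effective under inhibition. Its proposed NMDA receptor/Foxo1/PPARγ route comes mainly from mice, so check that next by knockdown.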